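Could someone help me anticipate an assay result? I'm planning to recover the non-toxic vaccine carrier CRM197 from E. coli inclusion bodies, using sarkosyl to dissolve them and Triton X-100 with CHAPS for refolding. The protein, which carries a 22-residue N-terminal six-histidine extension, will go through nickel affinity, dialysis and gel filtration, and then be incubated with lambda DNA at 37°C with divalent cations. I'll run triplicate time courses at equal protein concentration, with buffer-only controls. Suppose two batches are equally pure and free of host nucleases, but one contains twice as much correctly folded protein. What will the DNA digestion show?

I start from what cuts the DNA. CRM197 has lost its ADP-ribosyltransferase activity, but is credited with a separate, cation-dependent nuclease activity. With host nucleases excluded, I would expect any cleavage to track the amount of active CRM197.

Could the histidine extension interfere? It might alter activity relative to untagged protein, but both batches carry it, so that effect should cancel. It would have to nearly abolish activity to spoil the comparison, which seems unlikely for a short, flexible extension.

I also wonder whether partly folded molecules could cut DNA, narrowing the difference. They would need to be abundant and nearly as active as native protein. After gel filtration, some may remain, but I have no particular reason to expect them to dominate, although digestion alone cannot certify the whole fold.

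I therefore expect the lambda band to fade into a progressively shorter smear in both batches, with buffer controls staying intact. The better-folded batch should digest it faster, reaching a comparable smear in roughly half the time. I would compare early time points, since late ones may look alike and a gel gives only an approximate rate ratio.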